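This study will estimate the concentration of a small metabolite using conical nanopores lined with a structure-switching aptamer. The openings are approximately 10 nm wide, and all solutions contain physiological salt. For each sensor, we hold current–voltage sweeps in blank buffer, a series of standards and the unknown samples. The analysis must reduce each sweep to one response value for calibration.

The primary response will be the fractional change from blank on the low-current branch, normally near +0.5 V with the inner electrode referenced to the bath. Switching alters the layer's charge density and, it is thought, its ion permeability. These contributions add on that branch but tend to cancel on the high-current branch, so choosing the larger current could conceal binding. We will interpret an increase as expansion and a decrease as contraction. Because supporting evidence covers few sensors, we will also plot the opposite polarity to check the cancellation.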